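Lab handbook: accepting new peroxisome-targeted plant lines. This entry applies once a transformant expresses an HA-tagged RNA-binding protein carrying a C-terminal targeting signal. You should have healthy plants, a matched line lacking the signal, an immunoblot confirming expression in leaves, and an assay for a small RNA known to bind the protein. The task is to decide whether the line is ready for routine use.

1. Prepare peroxisomes from both lines together, using about 20 grams of fresh, unfrozen leaves each. Extract RNA and protein from every preparation so that the measurements correspond.
2. Base acceptance on the known RNA appearing in peroxisomes only with the signal, across biological replicates. Requiring protein enrichment would discard useful lines, because an HA fusion that abounds in leaf extract can deliver efficiently yet leave hardly any band in the organelles.
3. Verify that both total extracts contain the RNA and that hydroxypyruvate reductase recovery is similar. Otherwise, expression or yield could explain the contrast.
4. Blot the fusion separately with more peroxisomal protein than the marker receives, since a load suited to a resident enzyme may miss it. Titrate and record the amounts.
5. Do not overrule RNA delivery because an antibody against the protein also gives a weak signal. The faintness is not necessarily due to tag clipping.
6. If RNA and protein are both missing, record import as unproven and consider a buried C-terminus.

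Few fusions have been examined, so run these checks on each new one.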